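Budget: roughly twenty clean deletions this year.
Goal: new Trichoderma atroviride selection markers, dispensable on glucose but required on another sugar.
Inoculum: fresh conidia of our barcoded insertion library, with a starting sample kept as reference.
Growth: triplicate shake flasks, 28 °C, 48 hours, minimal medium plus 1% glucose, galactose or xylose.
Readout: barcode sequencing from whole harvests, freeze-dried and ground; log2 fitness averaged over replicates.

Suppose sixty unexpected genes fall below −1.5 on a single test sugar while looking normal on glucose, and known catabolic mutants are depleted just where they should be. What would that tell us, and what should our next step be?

A conidium dropped into one of these flasks has to wake, swell and put out a germ tube before its barcode multiplies much. Sugar helps trigger that process as well as feeding it, and galactose or xylose may be a weaker cue than glucose. A mutant that merely wakes late could therefore fall behind on one sugar while remaining perfectly able to grow on it. A score of −1.5 is only about a threefold shortfall, which several hours of delay could produce.

Next, the germlings stick together. Those on the outside of a clump keep growing, while those buried inside run short of oxygen and food. If fewer spores start promptly on the poorer sugar, luck has more influence there than on glucose. Grinding the whole harvest removes sampling bias between pellets, but it faithfully records that lottery, and averaging lets one severe dropout pull a gene below your cutoff. Across thousands of genes, that could supply many of your sixty.

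The known mutants show that the sugars are selective and that cross-feeding or hyphal fusion hasn't erased strong defects. The starting sample accounts for unequal input. Neither tells you how often an unrelated mutant falls behind through delay or chance. You would have sixty candidates for reduced competitive growth from spores, whereas a marker needs established hyphae to stop growing. Deleting the top twenty could spend the year discovering that difference.

I would first reopen the existing counts and keep genes depleted in each flask, with adequate starting reads and agreement between independent insertions where available. Then I would repeat the pooled experiment with conidia briefly germinated on glucose, washed and transferred to each sugar, taking a new reference at transfer and allowing several doublings. Genes whose defect disappears should leave the marker list. Those that again fall alongside the known catabolic mutants, while staying normal on glucose, earn the first few clean deletions. If none does, build your markers from the known catabolic genes and keep the remaining budget.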